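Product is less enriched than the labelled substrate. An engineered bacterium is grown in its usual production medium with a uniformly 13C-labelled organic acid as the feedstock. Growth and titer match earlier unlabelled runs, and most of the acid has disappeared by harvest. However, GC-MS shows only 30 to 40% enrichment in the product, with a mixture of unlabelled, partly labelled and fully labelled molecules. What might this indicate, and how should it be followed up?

The likeliest explanation is that much of the product comes from unlabelled carbon in the medium, especially yeast extract or peptone if present. Disappearance of the acid does not prove conversion, since it can also be respired or built into biomass. Partly labelled molecules suggest that labelled and unlabelled precursors are being combined.

First list every carbon input, including citrate, antibiotic solvents and inoculum carryover, and analyse a time-zero sample for existing product. Check the calculation too, because carbon from derivatisation lowers apparent enrichment unless excluded. Correct for natural abundance and tracer purity, using an unlabelled standard as a check.

The quickest experiment needs no label. Compare the usual medium with and without the acid at matched pH, and with complex supplements cut to a quarter and to zero, using washed inocula in triplicate. Substantial production without the acid confirms another source, although low production does not exclude the two being used together.

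Then repeat the labelling in the leanest medium that works, sampling early, midway and at harvest. If this is E. coli on acetate and it stalls without yeast extract, try one starting dose of aspartate (about 0.9 g/L) plus vitamins, which gets some strains growing with far less unlabelled carbon. Enrichment that rises with time suggests that supplements or cell reserves are used first. If dilution persists in defined medium, use a labelled preculture to test reserves and 13C-bicarbonate with unlabelled acid to test CO2 fixation.

Meanwhile, revisit earlier yields, since these data attribute only about a third of the product carbon to the acid.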